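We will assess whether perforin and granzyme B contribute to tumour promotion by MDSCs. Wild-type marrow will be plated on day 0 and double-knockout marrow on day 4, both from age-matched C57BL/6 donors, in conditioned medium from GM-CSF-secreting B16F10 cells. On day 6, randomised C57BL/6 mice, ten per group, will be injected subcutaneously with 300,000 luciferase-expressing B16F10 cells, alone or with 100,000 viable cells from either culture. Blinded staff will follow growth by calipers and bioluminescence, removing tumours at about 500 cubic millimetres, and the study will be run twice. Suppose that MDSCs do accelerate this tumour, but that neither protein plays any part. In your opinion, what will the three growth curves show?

Tumours given wild-type cells should grow fastest, and tumours given B16F10 alone slowest. The knockout group will probably lag behind the wild-type group, lying between the two or close to tumour alone, even though neither protein plays any part.

The reason is the plating schedule. By injection on day 6, wild-type marrow will have had six days in conditioned medium, but knockout marrow only two. Expansion and differentiation into suppressive MDSCs take several days. After two, the culture will still contain many residual neutrophils, lymphocytes and incompletely differentiated precursors, so 100,000 viable cells will probably supply substantially fewer functional MDSCs. Some may acquire activity in that time or mature after injection, which makes the size of the gap uncertain. They will, however, have left the GM-CSF-rich medium for a tumour that supplies little of it.

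One might also wonder whether the knockout itself alters MDSC differentiation or enzymes such as arginase and inducible nitric oxide synthase. That would require these genes, or linked background differences, to influence myeloid development appreciably. With matched C57BL/6 donors and proteins assumed to play no part, there is little reason to expect it. The threefold difference in culture time is a much more direct reason for the two inocula to differ.

The danger is that slower growth in the knockout group is exactly what you would expect if perforin and granzyme B mattered. Randomisation and blinding cannot separate genotype from culture age, and the second run would reproduce the same bias.

Plate both marrows on day 0 in the same batch of medium, harvest both on day 6, and confirm comparable CD11b, Ly6C and Ly6G profiles before injection. Under your supposition, the wild-type and knockout curves should then overlap, both rising faster than the curve for tumour alone.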